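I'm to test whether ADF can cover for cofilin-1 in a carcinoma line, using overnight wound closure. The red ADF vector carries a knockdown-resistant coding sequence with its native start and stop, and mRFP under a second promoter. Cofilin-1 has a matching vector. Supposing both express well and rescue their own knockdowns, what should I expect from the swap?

I'd be trusting a fluorescent construct in one job because it works in another. That can mislead, since an attachment may obstruct contacts that matter more in the second job. ADF fused to mRFP can correct its own depletion yet miss a cofilin-1 rescue that native ADF achieves.

But obstruction requires something to be attached. Here mRFP comes from its own transcript, so the cells are red while the ADF is ordinary ADF.

I should therefore expect closure to return towards the control rate if ADF can substitute at this dose, and to stay abnormal if it can't. I can't tell which in advance for this line. I'll use the vectors as supplied, comparing each rescue with unrescued and control cells. If well-expressed ADF fails where cofilin-1 succeeds, I'll report evidence for a cofilin-specific role in migration.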